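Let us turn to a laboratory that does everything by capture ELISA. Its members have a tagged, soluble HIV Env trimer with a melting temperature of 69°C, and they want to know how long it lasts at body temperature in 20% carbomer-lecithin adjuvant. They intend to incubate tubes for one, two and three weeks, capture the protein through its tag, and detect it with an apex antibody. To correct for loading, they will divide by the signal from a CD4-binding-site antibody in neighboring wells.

Their first sample probably comes after everything has happened. At 37°C, carbomer-lecithin can remove detectable binding to unfixed trimers within three days, however reassuring the melting temperature. Saponin complexes leave about half after a week. Notice also that the apex and CD4-binding-site signals disappear together. Their ratio can look steady while the protein is lost, and eventually it is just noise divided by noise.

Here is what you do instead. First, pilot the real formulation at 0, 2, 6, 12, 24, 48 and 72 hours. Plate late samples at the lowest practical dilution, include adjuvant-only wells, and expect background readings.

Second, use a quaternary-specific antibody, one that binds both monomer and trimer, and one that binds only open forms. For each of the first two, retention is 100 × response at time t / untreated starting response, within the linear range. Report the third directly.

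Third, run native gels, because the trimer can disappear without any open-form signal arising.

Fourth, if decay is too fast, change adjuvant or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against your antibody panel, since it can reduce apex binding.

Finally, repeat the time course with fixed and unfixed protein together. Fixed trimer can last a week, and its continued binding argues against the adjuvant simply interfering with the plate assay. A melting curve cannot replace this comparison.

These expectations rest on interferometry and gels with few trimers. Your ELISA may have a different detection limit, so establish it with a dilution series. And remember that rapid decay in a tube does not prove that a vaccine will fail in an animal.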